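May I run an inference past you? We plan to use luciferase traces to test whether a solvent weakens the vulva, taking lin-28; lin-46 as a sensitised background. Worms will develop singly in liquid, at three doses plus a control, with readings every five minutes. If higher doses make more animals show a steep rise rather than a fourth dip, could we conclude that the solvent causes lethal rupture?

That would go too far. Your readout is several steps removed from the damage you want to name. A dose response can show that a treatment affects a signal, but it can't choose among events that give the same signal. Rupture is only one candidate here, so you might report a vulval toxicant when the injury is in the head.

In this strain, a rise that displaces a dip can reflect failed shedding of the pharyngeal cuticle, even without solvent. Its optical cause is unknown, and it needn't mean immediate death. Stop after the rises and recover trace-matched worms at every dose, including some that dipped normally. Take them from the assay wells, as the defect can be absent on agar. Examine them by differential interference contrast, and plot two outcomes separately against dose: tissue extruded through the vulva, and old cuticle stuck at the mouth.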